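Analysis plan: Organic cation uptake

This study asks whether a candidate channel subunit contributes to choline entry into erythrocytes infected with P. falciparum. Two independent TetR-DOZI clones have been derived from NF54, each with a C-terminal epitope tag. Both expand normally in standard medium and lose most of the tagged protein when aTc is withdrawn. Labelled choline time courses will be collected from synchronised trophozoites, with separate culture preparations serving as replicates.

Unmodified NF54 will define normal activity. Clones on aTc can have reduced transport despite normal expansion, and a within-clone comparison would cancel that deficit. How often this occurs is unknown, so we will test each clone directly.

Every run will include NF54 and both clones, with and without aTc, after about four weeks free of any blasticidin S. The outcome, P, will be initial uptake per infected cell.

We will first estimate baseline function, B = P(clone, +aTc)/P(NF54, +aTc), and then the withdrawal effect, W = P(clone, −aTc)/P(clone, +aTc). If NF54 is insensitive to aTc, B × W will give the proportion of normal activity retained. Each estimate will carry a 95% confidence interval.

Where B is close to one, W will be interpreted conventionally. A low B with W close to one will be reported as existing impairment with no detectable effect of further depletion, and will not count as evidence that the subunit is dispensable. Any low B will prompt a native-protein blot against NF54, a tag-only control and aTc titration. An absent withdrawal effect will prompt a knockout and measurement of paralogue transcripts.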